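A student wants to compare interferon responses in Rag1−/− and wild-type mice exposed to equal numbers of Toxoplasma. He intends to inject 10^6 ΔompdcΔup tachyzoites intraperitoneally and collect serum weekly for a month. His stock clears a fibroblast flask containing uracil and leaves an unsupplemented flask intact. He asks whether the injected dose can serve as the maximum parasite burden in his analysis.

The usual two-flask test samples only the ends of a curve. Let r(c) be the doubling rate at uracil concentration c. After time t, a vacuole holds about 2^(r(c)t) parasites. Finding r(0) near zero does not tell us where r begins rising.

In mice, burden increases whenever division outpaces clearance, and net doublings equal log2(recovered/inoculated). Tenfold expansion therefore takes only 3.3 doublings. Even growth this slight over two weeks can precede death in Rag1−/− mice.

He must therefore locate the rise, relative to a tolerated strain such as cps1-1. To fix c, he filters and twice washes fresh parasites. To fix t, he infects for one hour without uracil at multiplicity 0.1, then rinses. He applies zero and 0.25–512 µM uracil in twofold steps, averaging 50 random vacuoles per duplicate culture at 32 hours across three experiments.

Onset at low micromolar concentrations, or far below the reference, means he should assume growth and choose the stricter strain. Because tissue c is unknown, he still needs a four-week pilot in both genotypes, with humane endpoints and counts through day 12.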